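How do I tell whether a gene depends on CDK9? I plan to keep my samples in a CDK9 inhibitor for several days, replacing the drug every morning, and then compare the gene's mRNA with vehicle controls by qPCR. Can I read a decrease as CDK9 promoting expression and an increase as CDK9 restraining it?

Your only harvest comes days after the first dose, by which time a transcript can have changed direction. In zebrafish larvae given fresh flavopiridol daily, polymerase II Ser2 phosphorylation drops and then recovers within three days, while gata4 goes from reduced to elevated. A final blot alone won't protect you. In colon cancer cells given seliciclib, MCL1 mRNA rebounds within a day although phosphorylation stays low.

Your system needs its own check. Measure both the mRNA and phospho-Ser2 within the first few hours and again at harvest, each against vehicle controls of the same age. Use an RNA reference that you have shown the drug leaves alone.

If phosphorylation never falls, establish inhibition first. If it stays equally low and the mRNA change holds, use your harvest. If phosphorylation recovers, or the change fades, reverses or emerges only late, call the late result a response to prolonged exposure. The earliest demonstrably inhibited sample is then your best bet for direction, so start there and test it genetically before crediting CDK9.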